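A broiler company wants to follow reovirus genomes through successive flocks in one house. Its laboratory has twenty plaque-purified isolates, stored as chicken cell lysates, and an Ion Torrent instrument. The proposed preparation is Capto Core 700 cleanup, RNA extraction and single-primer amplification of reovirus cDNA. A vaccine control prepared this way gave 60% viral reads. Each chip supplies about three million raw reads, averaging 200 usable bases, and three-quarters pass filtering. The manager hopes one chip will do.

**1. Does the control predict the yield of the flock isolates?**

No. Strains adapted to culture can give unusually high viral shares, possibly because they reach higher titers. Field isolates typically sit near 2%, since abundant host RNA survives both the resin and the amplification. This is a property of the library, whichever instrument reads it.

**2. Which change helps most?**

The laboratory should destroy host rRNA before any cDNA is made. After resin treatment and extraction, it should hybridize DNA probes to chicken 18S, 28S and mitochondrial RNAs, add RNase H, remove the probes with DNase I, and purify on beads. The viral share then usually exceeds half. Adding Benzonase as well offers little.

**3. Will one chip be enough?**

With depletion, it probably will. Each isolate requires 200 × 23,500 / (200 × 0.75 × viral fraction) reads for 200× depth. Twenty need about 1.3 million at 50%, compared with 31 million at 2%. Because these shares come from limited experience, the laboratory should confirm them on a few flock isolates and inspect all ten segments in each assembly.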